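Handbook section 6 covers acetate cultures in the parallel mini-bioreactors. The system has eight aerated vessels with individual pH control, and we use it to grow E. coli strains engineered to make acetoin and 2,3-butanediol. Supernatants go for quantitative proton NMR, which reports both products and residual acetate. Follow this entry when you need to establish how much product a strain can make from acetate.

A product peak counts molecules regardless of which ingredient supplied their carbon. With 5–10 g/L yeast extract, cultures may grow well while acetate adds almost no product. An acetate-free vessel detects this but cannot cure it, so step 1 matters most.

1. Prepare buffered mineral medium with trace metals, 5 g/L acetate and 0.88 g/L aspartate, leaving out yeast extract. Aspartate supports growth with modest background. Asparagine also works, whereas glutamate and succinate are poor replacements.

2. Add vitamins, in mg/L: thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Reactors can lose roughly half their yield without them.

3. Include a derivative lacking ldhA and adhE alongside your host, because it may produce considerably more even with full aeration.

4. Passage precultures twice in production medium to reduce variability. Wash exponentially growing cells, inoculate at OD600 0.5, and maintain 30°C and a pH near 7.

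5. Test several aspartate doses, including zero, each with and without acetate, since strains differ. Adopt the lowest dose that maintains net production.

6. Pulse acetate back to 4 g/L to build titer. Do not replenish aspartate, which is required only at the outset.

7. Sum the two products, because their ratio shifts. Calculate net yield as (sum with acetate − sum without) / acetate consumed, counting all pulses. Expect a little under 0.1 g/g, against a ceiling of about 0.37 g/g.

8. Double the aspartate as a check. Background should rise while net production holds steady. Also confirm that product keeps accumulating once aspartate is gone, which supports acetate as its source.

These recommendations rest on limited replication in E. coli W derivatives, without isotope tracing, and it is not known why aspartate works. Repeat steps 5 and 8 for each new host.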